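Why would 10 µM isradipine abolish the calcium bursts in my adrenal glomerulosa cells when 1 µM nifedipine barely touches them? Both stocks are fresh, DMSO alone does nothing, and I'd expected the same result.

Most likely, 10 µM isradipine is also blocking T-type channels. It blocks L-type channels at nanomolar concentrations but loses selectivity in the micromolar range, and glomerulosa bursting depends heavily on T-type Cav3.2, which 1 µM nifedipine largely spares.

Incomplete L-type block by nifedipine could also contribute. These cells express Cav1.3, which is less sensitive than Cav1.2, and their very negative resting potential weakens dihydropyridine block further. So bursts that survive nifedipine may still need L-type channels.

To separate these, keep the potassium and angiotensin II concentrations constant and try the following:

- Apply isradipine at 30 nM, 300 nM, 3 µM and 10 µM, allowing about ten minutes each, or longer in slices. Run the same series with nifedipine in separate preparations. Suppression by 300 nM favours L-type channels, especially if both drugs do it, whereas needing several micromolar isradipine suggests T-type block.
- Test a selective T-type blocker such as TTA-P2, starting at 1 to 3 µM. Losing the bursts would support a T-type contribution, though it wouldn't prove that isradipine acts the same way. Avoid mibefradil, which is poorly selective.
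- If either blocker works only partly, combine TTA-P2 with 300 nM isradipine, since both channel types may sustain bursting.

Shield the nifedipine from light, as even fresh solution degrades quickly under UV or violet illumination, including Fura-2 excitation. Run the high isradipine concentrations last because they wash out slowly. For now, call the bursts "isradipine-sensitive", and don't treat the 10 µM result alone as evidence of L-type dependence.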